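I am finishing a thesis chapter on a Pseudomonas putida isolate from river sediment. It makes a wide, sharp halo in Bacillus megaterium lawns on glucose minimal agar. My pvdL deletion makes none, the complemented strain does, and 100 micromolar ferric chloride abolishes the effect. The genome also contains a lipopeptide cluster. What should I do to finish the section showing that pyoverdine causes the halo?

First find out whether pyoverdine can make that halo unaided. Losing pvdL may take another antimicrobial with it, complementation would restore both, and iron would repress both. Such coupling is thinly documented, but your controls cannot exclude it.

Pass cell-free supernatant over C18, wash with water and recover the pigment in 70% acetonitrile. Once it is solvent-free and clean by HPLC, spot a dilution series covering your isolate's own output onto B. megaterium on glucose minimal agar. Add iron-saturated and solvent-only spots. A hazy ring leaves your wide halo unexplained.

Next, compare glucose and casamino acids cultures, assaying their extracts on identical plates. Pigment-rich but inactive material suggests that something else is needed.

Partition cells and supernatant with ethyl acetate, keeping both phases, and assay all reversed-phase fractions, including a hold at 100% acetonitrile. Treat the mutant likewise. Delete the lipopeptide cluster too, since a reduced halo would suggest multiple contributors.

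Credit pyoverdine only if it matches the halo at natural levels and carries the activity through purification. For now, your chapter shows an unidentified activity requiring pvdL and iron limitation.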